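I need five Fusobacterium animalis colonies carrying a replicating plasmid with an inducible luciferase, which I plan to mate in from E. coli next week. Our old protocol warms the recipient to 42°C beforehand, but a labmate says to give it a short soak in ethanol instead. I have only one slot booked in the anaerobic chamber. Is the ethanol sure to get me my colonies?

No, so rely on cell numbers. Untreated F. animalis yields only 10^-8 to 10^-7 transconjugants per recipient. Ethanol raises that figure about fourfold, while 15 minutes at 42°C gives no significant gain. Those treatment effects are known for strain 7_1 with one donor and plasmid pairing, so for other combinations ethanol is a starting point. Transfer stays rare even with it. Five colonies divided by 10^-8 is 5 × 10^8 recipients. Grow at least that many, skip the heat, give them 12% (vol/vol) ethanol for 15 minutes, wash before adding the donor, and plate the entire mating.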